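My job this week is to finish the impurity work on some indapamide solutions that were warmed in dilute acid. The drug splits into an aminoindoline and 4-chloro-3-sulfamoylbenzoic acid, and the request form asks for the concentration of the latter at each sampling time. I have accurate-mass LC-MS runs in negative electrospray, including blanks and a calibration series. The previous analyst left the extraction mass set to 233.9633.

Do I have any reason to change that mass? I would if I were measuring the free aminoindoline in positive mode. That half of the drug is easily oxidised and can turn up chiefly at 147.0917, two hydrogens below its expected 149.1073, so the textbook ion can be a poor way to find it.

But the form asks for the benzoic acid half. It contains neither the indoline ring nor the amino group attached to it, and it has no similar easy way to lose hydrogen by oxidation. In negative mode it simply gives up a proton, and 233.9633 is its ordinary [M−H]⁻. I'll leave the setting as it is.

I'll use a tolerance of about 0.003 Da on each side, once I have checked the mass error in the calibrants. After confirming the retention time and inspecting the blanks, I'll integrate the peaks and read the concentrations from the curve. A spiked sample will tell me whether the matrix alters the response. Then I can correct for dilution and report each time point.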